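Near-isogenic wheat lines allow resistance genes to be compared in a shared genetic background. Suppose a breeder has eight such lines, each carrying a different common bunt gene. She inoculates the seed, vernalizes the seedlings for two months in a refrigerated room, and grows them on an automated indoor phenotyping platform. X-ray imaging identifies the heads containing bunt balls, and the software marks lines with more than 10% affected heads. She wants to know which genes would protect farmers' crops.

A list copied from the software could reject genes that work well on farms. Precise imaging and a common background do nothing to remove the effect of the growing conditions. After lengthy refrigeration and indoor culture, some resistances admit much more bunt while others barely change. Neither well-behaved controls nor a uniform adjustment can therefore rescue the field cutoff. Early cold is the likely explanation, although the supporting evidence is sparse.

The deciding test belongs outdoors. Treat all eight lines, the susceptible recurrent parent and a resistant control with the same spore lot at 0.75 g per 100 g of seed. Sow in autumn at 5–10 °C soil temperature, allowing some 140 plants per plot in two or more randomized blocks, and repeat the following year.

Incidence is the percentage of heads containing at least one bunted spikelet. Reject a gene only when field incidence repeatedly exceeds 10%, and accept passes only when the susceptible parent reaches roughly 50%. Matching these verdicts against the platform's reveals any indoor-only failures. Retain those genes and combine them with other effective ones.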